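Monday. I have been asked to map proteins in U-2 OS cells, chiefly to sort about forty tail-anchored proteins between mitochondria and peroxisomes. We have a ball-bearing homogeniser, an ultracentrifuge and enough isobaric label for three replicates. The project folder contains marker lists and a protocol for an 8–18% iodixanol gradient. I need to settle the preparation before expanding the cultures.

I should use differential centrifugation: gentle lysis, nine progressively harder spins reaching roughly 120,000 × g, and the supernatant kept. Though every pellet will be mixed, my two organelles should peak differently, probably owing to size, whereas the folder's gradient may leave them close. Iodixanol does resolve them in mouse liver, peroxisomes banding denser, but that involves prior pelleting and a denser gradient. I expect my real difficulties to be peroxisome/ER, ER/plasma membrane and lysosome/mitochondrion. With evidence from just one line and inconsistent results between labs, I will blot pilot fractions before labelling.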